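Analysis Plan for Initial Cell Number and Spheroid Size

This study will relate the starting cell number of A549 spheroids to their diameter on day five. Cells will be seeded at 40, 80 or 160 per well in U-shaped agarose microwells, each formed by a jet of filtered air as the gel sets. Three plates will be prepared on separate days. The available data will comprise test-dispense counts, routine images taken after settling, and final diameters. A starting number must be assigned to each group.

The wells are shaped by air, so no solid mold is ever pulled from the gel. Seeded counts can seriously overstate starting counts when demolding tears agarose and leaves cells lodged on the walls for days. Here the gel sets with a smooth, free surface, and cells are expected to reach the bottom within minutes. We will therefore take the delivered count as the starting number, with no deduction for wall losses.

The analysis will proceed as follows.

1. For each seeding level on each day, we will count about ten test dispenses, keeping the suspension stirred throughout testing and plating. Their mean will be the starting number for that group, and their standard deviation will describe dispensing variation.
2. We will review the routine settling images for ordinary quality control, confirming that each well has a proper cavity with its cells at the bottom. Malformed wells and missed dispenses will be logged and excluded before final sizes are examined.
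3. On day five, we will measure each spheroid's projected area, A, and calculate its equivalent diameter as 2 × √(A/π). Wells that fail to produce a single spheroid will be tallied by group.
4. We will average diameters within each seeding level on each plate and plot those means against the corresponding delivered counts. Plates will be shown separately, because the independently prepared plate is the unit of replication.
5. We will summarize diameter at each level by the mean and standard deviation of the three plate means. Conclusions will be restricted to this cell line and the seeding range used.

The report will give the nominal and delivered cell numbers, their variation, the number of wells analyzed and the imaging times. Its methods section will describe how the wells were formed and state that starting numbers were taken from counted dispenses.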